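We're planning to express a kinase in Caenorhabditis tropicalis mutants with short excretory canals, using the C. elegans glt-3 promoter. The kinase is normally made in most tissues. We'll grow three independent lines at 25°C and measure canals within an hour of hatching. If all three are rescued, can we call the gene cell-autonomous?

Best answer: All three lines depend on one label staying exclusive in a new setting. Different lineages often share a label under conditions nobody surveyed, and their work gets misattributed. In chilled mice, for example, brown fat dendritic cells share a macrophage marker and probably supply much of the apparent macrophage division. Your excretory cell could similarly get credit for kinase made elsewhere before hatching.

In C. elegans, both glt-3 and pgp-12 reporters show up in other embryonic tissues. Whether that happens in your species needs checking. For now, write "consistent with action in the excretory cell, although other embryonic tissues may contribute". To go further, try the 785 bp T28H11.8 promoter, inspect whole embryos through to hatching, and repeat the rescue if expression stays in that cell.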